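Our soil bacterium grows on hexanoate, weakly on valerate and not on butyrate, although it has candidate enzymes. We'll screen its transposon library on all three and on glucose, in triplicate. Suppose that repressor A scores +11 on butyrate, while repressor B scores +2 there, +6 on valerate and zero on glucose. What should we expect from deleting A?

**Best answer:** Your scores compare each mutant with a typical one that isn't dividing. On that scale slight growth looks spectacular, and since every mutant has one insertion, benefits that need two stay hidden.

Deleting A could therefore give hardly any growth on butyrate, tempting you to give up. B may control a different step, such as activation rather than oxidation, although that explanation is unconfirmed and such pairing isn't known to be common.

Treat B as a possibly essential partner, even if its own deletion gives no growth. Its valerate and glucose scores support it. Check that its butyrate t-score exceeds 4, and look next door for catabolic genes that score negatively on valerate. Then build in-frame deletions of A, B and both at once. Run replicated curves against the wild type on all three acids, and keep a single if it matches the double.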